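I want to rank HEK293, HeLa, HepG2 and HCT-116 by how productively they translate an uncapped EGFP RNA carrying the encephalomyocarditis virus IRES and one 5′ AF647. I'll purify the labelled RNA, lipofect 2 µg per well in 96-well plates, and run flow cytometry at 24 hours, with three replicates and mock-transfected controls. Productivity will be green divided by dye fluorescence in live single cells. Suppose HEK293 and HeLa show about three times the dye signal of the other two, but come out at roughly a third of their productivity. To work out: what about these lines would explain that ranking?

Multiplying the ratio back out is informative: three times the dye signal at a third of the productivity means that all four lines make about the same green signal. The whole ranking comes from the denominator, so it depends on whether AF647 measures RNA available to ribosomes.

The labelled RNA first enters lipoplexes, some of which stick to the cell surface while others are endocytosed. Typically only a few percent or less escapes into the cytosol. The remainder stays in vesicles, is degraded or is exported. AF647 can remain fluorescent and cell-associated after its RNA has been destroyed, and flow cytometry adds all these pools together. At 24 hours, the dye therefore mostly reports uptake and retention, whereas EGFP reports the accumulated output of a small cytosolic fraction. A threefold difference in trapped material is entirely plausible between cell lines and would produce this ranking without any difference in translation.

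The dose makes this more likely. Two micrograms is roughly twenty times the usual 100 ng or so for a 96-well transfection. Endosomal escape or expression may well have plateaued, so additional uptake would raise the dye signal without adding EGFP. Toxicity at that dose could also suppress translation in heavily loaded cells that still pass the live gate.

The likeliest explanation is that HEK293 and HeLa take up or retain more untranslated RNA and dye remnants under overloaded conditions. The result does not show that they translate the IRES less well, and there is no need to invoke differences in IRES factors or innate immunity. A useful ranking requires titrating roughly 10 to 200 ng per well, sampling earlier and reporting green and dye separately. Within the linear range, comparison with a co-delivered capped reporter, ideally also by electroporation, would better separate IRES activity from delivery.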